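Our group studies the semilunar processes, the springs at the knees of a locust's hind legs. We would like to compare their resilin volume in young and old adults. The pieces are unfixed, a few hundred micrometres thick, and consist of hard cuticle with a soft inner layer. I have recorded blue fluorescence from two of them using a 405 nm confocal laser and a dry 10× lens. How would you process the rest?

Your resilin lies directly against thick chitinous cuticle, which has its own blue fluorescence at 405 nm. A blue threshold could merge the two, making a change in cuticle with age look like a change in resilin.

Give the resilin its own label with Acridine Orange. This dye binds other things too, and has been validated only by visual agreement in froghoppers and planthoppers, so begin with a pilot. Photograph a cleaned piece under wide-field ultraviolet through DAPI filters. Leave it overnight in 0.01 mg/ml dye in PBS containing 1% Triton X-100, and proceed only if the stained layer matches the photograph. Dehydrate in ethanol, mount in methyl salicylate, and check that the label persists.

Record the dye at 520–580 nm with the 488 nm laser, setting the offset so that an unstained piece looks dark. Record autofluorescence at 410–465 nm with the 405 nm laser. Outline resilin in the dye channel and call the leftover blue material cuticle. Finally, multiply your dry lens's z-spacing by about 1.54, or volumes will be roughly a third too low.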